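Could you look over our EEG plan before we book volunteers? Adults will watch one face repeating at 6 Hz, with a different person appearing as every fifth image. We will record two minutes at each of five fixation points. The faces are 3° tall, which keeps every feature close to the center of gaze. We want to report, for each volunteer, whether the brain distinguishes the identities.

Faces are often shrunk to make fixation irrelevant, but this sharply weakens the identity response without evidently removing fixation differences. With your settings, expect only about one adult in seven to reach significance at all five points.

Enlarge the faces to about 6.7°, where individual detection levels off, and keep your five points. If you can afford only one, put it just below the nasion, the dip between the eyes. That placement is a tentative compromise, so retest anyone who misses significance at other points before calling them a weak discriminator.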